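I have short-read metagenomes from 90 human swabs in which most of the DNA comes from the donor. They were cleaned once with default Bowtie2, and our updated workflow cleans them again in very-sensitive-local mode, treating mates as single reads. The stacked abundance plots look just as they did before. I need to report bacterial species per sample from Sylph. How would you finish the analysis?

Measure how much the second cleaning changes your counts before reporting them. It can lower richness by roughly two-thirds while abundance plots stay steady, since scarce species drop out first. Run Sylph with identical settings on the default and sensitive versions of every sample, using the same human reference, and calculate 1 − (sensitive count / default count). Evidence beyond nasal samples is thin, so your loss may differ. The missing species could be real bacteria or false calls from human reads. Give both counts, and check each conclusion under both filters.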